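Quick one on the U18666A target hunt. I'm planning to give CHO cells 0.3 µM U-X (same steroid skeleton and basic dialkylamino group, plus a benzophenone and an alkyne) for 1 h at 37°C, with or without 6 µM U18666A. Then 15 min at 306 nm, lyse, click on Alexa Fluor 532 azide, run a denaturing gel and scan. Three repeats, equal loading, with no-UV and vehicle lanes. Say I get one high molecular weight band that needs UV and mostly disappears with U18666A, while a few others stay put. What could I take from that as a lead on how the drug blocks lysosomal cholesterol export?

You'd have a good lead: a large protein that the probe contacts in living cells and that U18666A probably binds, making it your best candidate for the target behind the export block.

The UV requirement shows that labelling comes from photocrosslinking, and its loss with a 20-fold excess of parent drug points to a saturable site shared by both compounds. Since both are lipophilic amines, I did wonder whether U18666A might just reduce probe uptake or trapping in lysosomes. But 6 µM is well below the levels at which weak bases typically neutralise lysosomes, and a general loss of probe should dim the other bands too. Their staying put argues for selective competition.

I'd identify the band next by clicking on biotin, enriching it and running mass spectrometry with and without competitor. NPC1 is an obvious candidate, being a large lysosomal membrane protein needed for cholesterol export, so see whether the band vanishes in NPC1-deficient cells. Then test whether analogues compete in the same potency order as they block export, which would connect binding to function.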